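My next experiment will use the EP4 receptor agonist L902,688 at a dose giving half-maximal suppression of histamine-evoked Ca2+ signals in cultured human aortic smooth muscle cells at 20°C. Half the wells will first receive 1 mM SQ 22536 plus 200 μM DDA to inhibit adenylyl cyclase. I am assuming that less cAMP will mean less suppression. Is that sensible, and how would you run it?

It is sensible. The assumption would fail with prostaglandin E2 in these cells, where the same inhibitors lower cAMP and protein kinase A substrate phosphorylation without moving the functional curve. Your agonist acts through EP4, and cyclase inhibition roughly halves sensitivity through that receptor. A half-maximal dose sits where such a shift is easy to see.

For planning, treat the inhibited cells as though they received half as much agonist. With a Hill slope of one, the response becomes 0.5/(0.5 + 1), so suppression would slip from half of maximum to about a third. Allow enough independent cultures to resolve a change of that size.

On each plate, record histamine responses with and without L902,688 in both vehicle-treated and inhibitor-treated wells. Express suppression as the percentage decrease from the matching wells without L902,688. Confirm in parallel wells that cAMP and phosphorylation fall, as you would for any cyclase inhibition.

Keep your chosen dose and run the paired comparison, expecting larger histamine responses in the agonist-treated wells when cyclase is inhibited.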